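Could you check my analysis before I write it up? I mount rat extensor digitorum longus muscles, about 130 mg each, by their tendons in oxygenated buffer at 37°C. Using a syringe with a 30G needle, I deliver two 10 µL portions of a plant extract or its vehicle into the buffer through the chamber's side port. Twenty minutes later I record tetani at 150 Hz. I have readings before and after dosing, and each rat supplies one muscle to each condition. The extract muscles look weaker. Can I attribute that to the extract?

Yes, your ordinary paired comparison can answer this. Delivery becomes a concern when a needle travels through a small muscle shortly before testing. Two lengthwise passes can then remove roughly 30% of maximal force even without fluid. Your needle enters only the buffer, so no fibers are punctured. You need neither a needle-only group nor an allowance for injection damage.

1. For each muscle, divide force after dosing by force before dosing.
2. For each rat, subtract the vehicle muscle's fraction from the extract muscle's fraction. This accounts for the solvent and for rundown over the twenty minutes.
3. Report the mean difference with its 95% confidence interval, counting each rat once.
4. Give specific force in N/cm² too, and confirm that the vehicle muscles stay within your usual range.

If the interval lies below zero, conclude that the extract reduces tetanic force at this concentration. Should the vehicle muscles also fade substantially, look at solvent concentration, oxygenation and time in the bath.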